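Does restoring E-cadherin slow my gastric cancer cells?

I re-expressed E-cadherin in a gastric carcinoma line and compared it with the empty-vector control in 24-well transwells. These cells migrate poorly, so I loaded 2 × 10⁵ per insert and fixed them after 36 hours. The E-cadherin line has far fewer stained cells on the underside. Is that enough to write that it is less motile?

Best answer: A transwell count reflects both how well cells move and how readily they leave their neighbours. Your seeding covers roughly the whole membrane, so stickier cells can hold each other on top, even if they are faster individually.

Although your cells are slow, repeat with about 2 × 10⁴ per insert, running 2 × 10⁵ alongside. Fix both densities at the earliest countable time, while both sparse lines remain mostly single. If counts are low, count whole membranes and add inserts. Calculate the E-cadherin-to-control ratio at each density. If they disagree, report both and favour the sparse one for individual motility.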